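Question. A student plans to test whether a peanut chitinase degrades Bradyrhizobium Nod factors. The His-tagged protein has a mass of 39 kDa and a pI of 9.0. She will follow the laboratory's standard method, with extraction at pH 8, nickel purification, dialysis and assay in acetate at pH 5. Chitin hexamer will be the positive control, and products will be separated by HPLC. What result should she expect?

Model answer. A new candidate is being judged under a single set of conditions chosen for others. Since working ranges differ, such a test measures compatibility with the method as well as ability. In cultured nerve-like cells, for instance, the conventional medium can hide an antioxidant's protection against peroxide, for unknown reasons, while the usual control compound works perfectly well.

Here the standard method is the medium, and hexamer is the reassuring control. She should expect hexamer cleavage, possibly with no Nod factor cleavage, and might wrongly call the enzyme specific for chitin. A basic class V chitinase can give exactly this false negative, probably through unsuitable assay pH or instability near its pI. Whether the peanut enzyme does so needs testing.

Before accepting a negative, she should extract cold at pH 7.5, add an equal volume of glycerol immediately after elution, and adjust to pH 7.0 with 500 mM sodium acetate, pH 4.0. Strong dilution into the assay replaces dialysis for dealing with imidazole. She should incubate fresh enzyme at 0.25 µg/mL with 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, for 12 hours at 37 °C. If this uncovers activity, acylated fragments should appear with the enzyme and be absent from an empty-vector control.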